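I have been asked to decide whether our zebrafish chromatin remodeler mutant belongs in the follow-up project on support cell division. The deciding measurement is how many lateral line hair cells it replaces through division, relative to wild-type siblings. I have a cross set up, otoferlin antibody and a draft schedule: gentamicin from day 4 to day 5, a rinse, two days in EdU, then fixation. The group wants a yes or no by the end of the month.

A mutant deficit will only be visible if damage raises labeling in the wild types, so I first need to think about when their precursors copy DNA. Proliferation peaks roughly 12 to 21 hours after acute injury, and cells start dying early in the gentamicin bath. Much of the replication is therefore probably over by the rinse. On this schedule, wild types could regenerate well yet label no better than undamaged fish, and I might dismiss a real phenotype.

The EdU has to go in with the gentamicin.

1. On day 4, I will put larvae of each genotype in 200 µM gentamicin plus 500 µM EdU for 24 hours. Their control siblings get EdU alone.
2. At washout, I will fix part of every group to count hair cells. The undamaged fish also give me baseline sizes, which matter because neuromasts tend to grow back to their original size.
3. The others go into plain medium, with some fixed after 24 hours and the main set after 48.
4. I will stain for EdU, otoferlin and nuclei, count double-positive cells through confocal stacks of the same neuromasts, and average per larva.
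5. For a separate measure of regrowth, I will subtract each group's mean at washout from its final hair cell counts.

Before looking at genotype, I need treated wild types to show more labeled hair cells than untreated ones. If the mutant then falls short, I still have to separate division from survival. A gap that widens between the two chases could mean that new cells are dying, so I will also stain for cleaved caspase-3.

The evidence that late labeling fails is thin, and division may well continue after washout. I can check by running spare wild types on the draft schedule, but my recommendation will rest on the fish labeled during damage.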